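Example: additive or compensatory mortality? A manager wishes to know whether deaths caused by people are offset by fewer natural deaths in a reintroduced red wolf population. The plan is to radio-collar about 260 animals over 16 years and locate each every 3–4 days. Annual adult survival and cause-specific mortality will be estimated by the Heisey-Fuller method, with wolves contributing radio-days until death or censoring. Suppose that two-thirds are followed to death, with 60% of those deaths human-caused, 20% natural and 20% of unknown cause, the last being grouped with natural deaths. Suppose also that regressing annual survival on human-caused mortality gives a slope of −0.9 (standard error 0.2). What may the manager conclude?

I'll follow the wolves into the final number. Of 260, about 173 are found dead, comprising 104 human-caused, 35 natural and 35 unknown deaths. The other 87 are censored because they outlive the study, lose their signal or are killed and have their collars destroyed.

Could those hidden killings manufacture additivity? Each one goes missing from both human-caused and total mortality, so survival is overstated by about as much as killing is understated. If hidden killings track recorded ones, any natural deaths they avert get credited to fewer recorded killings, which exaggerates compensation. To conceal compensation, they would need to be concentrated in years with few recorded killings, and nothing suggests that. Censoring therefore affects the rates much more than the conclusion.

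Next I follow the unknown carcasses. Some were probably killed by people, and filing them as natural could steepen the slope. Yet even if half were, they would add only about one death for every six recorded killings. That would shift the slope by roughly 0.15, far short of taking it to zero.

Finally, each killing enters both axes, so sampling noise pulls the slope towards additivity. With only six or seven killings a year, that noise is roughly 40% of the mean and deserves correction. If real annual variation merely equalled the noise, full compensation would give about −0.45. To reach −0.9, nearly all the variation would have to be noise, which seems less likely over sixteen years of a changing reintroduction, and can be checked from the counts.

I would tell the manager to treat human-caused deaths as largely additive, with ten extra percentage points costing roughly nine points of adult survival. The nominal interval, about −1.3 to −0.5, allows partial compensation and should be corrected for sampling covariance before it is quoted. The result doesn't address compensation through recruitment.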